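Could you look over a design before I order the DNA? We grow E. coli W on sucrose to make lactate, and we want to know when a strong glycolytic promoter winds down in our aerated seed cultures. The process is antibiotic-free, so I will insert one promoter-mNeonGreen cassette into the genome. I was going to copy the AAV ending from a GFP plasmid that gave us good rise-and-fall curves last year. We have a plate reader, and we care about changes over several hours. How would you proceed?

The usual choice is AAV, because it sits between fast LVA and slow ASV, but that compromise may leave you with nothing to measure. Your plasmid supplied protein from many gene copies. At one copy, AAV can erase the fluorescence even from a strong promoter, probably because the protein is degraded before it matures. You are also switching to mNeonGreen, which is especially sensitive to these degradation tags.

Order mNeonGreen-ASV. A reasonable planning estimate is a half-life near one hour with somewhat more than half the brightness retained, which suits your timescale. If you still want to try AAV, build it in addition.

First, check that your strain engineering has left ClpXP intact, since neither tag works without it. Make an untagged version at the identical insertion site, and compare both reporters with nonfluorescent cells in your sucrose medium. This shows how much signal you can afford to lose. Darkness in only the tagged strain points to too much degradation and calls for a weaker tag or higher expression.

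Next, measure turnover. After confirming sensitivity, add chloramphenicol and spectinomycin to samples of each culture to stop translation. Record fluorescence and optical density at ten-minute intervals for three hours. For each reporter, calculate S = (fluorescence − background) / optical density. Plot S(tagged) / S(untagged) and read off the time it takes to halve.

Do this with both growing and late seed cultures. If you hold cultures long after the sucrose runs out, test that state too, because decay under extended starvation is uncertain. Finally, verify that the reporter falls under a condition already known to shut your promoter off.

The basis for this starting point is limited and comes from Salmonella, and other labs' experience is mixed. Rely on your own decay curves before making process decisions.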